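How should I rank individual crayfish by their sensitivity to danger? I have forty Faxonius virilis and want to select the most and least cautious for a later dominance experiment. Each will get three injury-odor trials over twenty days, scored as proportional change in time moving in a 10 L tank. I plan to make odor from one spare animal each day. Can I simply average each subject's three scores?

Averaging is reasonable once everyone receives the same stimulus. Under your plan, a crayfish could rank as cautious because its trials happened to fall on days with potent donors.

Make one batch from at least three donors of both sexes. Rinse their cut surfaces with 100 mL of water per animal, filter, combine, and freeze single-day vials immediately at −20°C. Expect them to work for about a month. Dilute a thawed vial tenfold each day, dose 20 mL per tank, and discard it after about 3.5 hours. Three donors provide 150 doses, covering your 120 trials and sparing seventeen animals.

Your ranking also depends on dose. Tenfold probably produces a maximal response, which may conceal differences in sensitivity. Pilot dilutions between a hundredfold and a thousandfold if those differences matter, although a graded response there is unconfirmed.

Experience with frozen cue is inconsistent, so check yours against water from start to finish. Spread each subject's trials across the schedule too, or fading cue could make late subjects look bold.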